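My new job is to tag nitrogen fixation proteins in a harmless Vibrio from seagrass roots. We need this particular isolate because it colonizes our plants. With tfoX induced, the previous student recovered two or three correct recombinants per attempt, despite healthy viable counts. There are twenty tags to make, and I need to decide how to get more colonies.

Those few recombinants show that the machinery works. It may be short of QstR, the second regulator needed for DNA uptake and integration, and removing the Dns nuclease would leave that shortage untouched. I'll first put qstR behind tfoX under the same inducible promoter, then test it against tfoX alone and empty vector with equal donor DNA. Replicate ratios of resistant colonies to viable cells, viewed on a log scale, will show whether it helps. A hundredfold improvement is possible but thinly supported, so I'll try one tag before scheduling twenty.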